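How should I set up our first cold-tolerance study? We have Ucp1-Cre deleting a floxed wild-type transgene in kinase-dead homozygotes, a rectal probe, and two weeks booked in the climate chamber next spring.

I'd run an acute challenge at 4 °C, comparing kinase-dead homozygous and heterozygous littermates, each with and without Cre, all with the same transgene dose. Breed now for 8 to 12 per genotype per sex, aged 10 to 14 weeks. Use Cre-negative heterozygotes as the default control, because a transgene that keeps homozygotes healthy may supply too little active kinase under stress, especially if inactive protein competes with it. Beforehand, confirm transgene expression in brown fat and its loss with Cre. Compare protein with mice lacking the transgene, since abundant mRNA may add little protein.

Use week one for single housing at 22 °C, probe training and a small, full-length pilot with spare mice of all four genotypes. Accept Cre-negative homozygotes as controls only if their cold tolerance and kinase signaling match heterozygotes, or you could underestimate the kinase's role. In week two, start in the morning in prechilled cages with water and sparse bedding, but no food or nesting material. Measure temperature at baseline and hourly for up to six hours, blind to genotype, inserting the lubricated probe a consistent 2 cm. Agree a removal threshold in your animal protocol, commonly 30 °C, and have a warming cage ready. Collect brown and inguinal fat, including some from unexposed mice.

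If the pilot shows rapid cooling, leave food in, measure every 30 minutes and collect tissue before the most sensitive group reaches the threshold. If your interest is browning or adaptive capacity, use week two for seven days at 6 to 8 °C with food instead, since acute tolerance also depends heavily on shivering.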